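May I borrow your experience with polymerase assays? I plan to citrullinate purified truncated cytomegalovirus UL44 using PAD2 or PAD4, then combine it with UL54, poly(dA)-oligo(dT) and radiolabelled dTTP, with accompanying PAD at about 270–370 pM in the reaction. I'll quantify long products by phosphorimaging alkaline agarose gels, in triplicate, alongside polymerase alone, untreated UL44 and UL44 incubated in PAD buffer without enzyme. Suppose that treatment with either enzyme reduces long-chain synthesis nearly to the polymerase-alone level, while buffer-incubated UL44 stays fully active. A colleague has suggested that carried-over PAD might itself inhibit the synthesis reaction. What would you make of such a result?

Your buffer-incubated UL44 accounts for the incubation, calcium and reducing agent, so the main unmatched ingredient is the PAD itself. Your colleague is right that this control cannot cancel it, and the question is what roughly 0.3 nM enzyme could do.

It could bind the template or a protein, but assays like this typically contain nanomolar or greater amounts of polymerase, UL44 and primer ends, with far more DNA binding sites. Near-complete inhibition by sequestration would need PAD to be comparable in amount to one of those, so this is unlikely.

Catalytic action on UL54 deserves more thought, since one PAD could modify many molecules. However, PAD2 and PAD4 need substantial calcium, which is diluted on transfer, and the magnesium in a polymerase buffer does not substitute. Even allowing full activity at a rough efficiency of 10,000 per molar per second, 0.3 nM enzyme would modify only about 1% of a given site in an hour. It would need to be around a hundred times faster to approach your effect. By contrast, UL44 meets more concentrated PAD under activating conditions during pretreatment.

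A contaminating protease could also damage UL44 during that step and would be absent from the buffer control. It would have to destroy most of the protein with both PAD preparations, which is unlikely with purified enzymes and easily seen on a protein gel.

I would read the result as citrullination disabling UL44's stimulation of long-chain synthesis in vitro. That is chemically reasonable, because removing arginine charges could weaken its grip on DNA, although this assay doesn't distinguish that from impaired UL54 binding or assembly. Adding the same amount of PAD to untreated UL44 as synthesis starts would answer your colleague directly, and I expect that reaction to remain active.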